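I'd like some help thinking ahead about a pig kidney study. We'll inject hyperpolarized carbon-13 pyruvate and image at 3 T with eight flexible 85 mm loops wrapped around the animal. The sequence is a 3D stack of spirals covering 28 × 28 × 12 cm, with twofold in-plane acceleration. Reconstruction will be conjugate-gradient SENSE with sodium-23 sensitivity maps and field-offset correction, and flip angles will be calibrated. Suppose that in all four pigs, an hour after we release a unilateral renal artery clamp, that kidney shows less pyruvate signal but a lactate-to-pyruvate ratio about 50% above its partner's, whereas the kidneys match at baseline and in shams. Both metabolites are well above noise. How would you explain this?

Lower pyruvate signal suggests that less tracer reaches the kidney, which fits the vasoconstriction, swelling and microvascular congestion that persist after ischaemia. The higher ratio means that more of the label present is in lactate.

Could the acceleration produce that pattern? Twofold undersampling is mild for eight loops surrounding the animal, and both metabolites are well above noise, so noise amplification won't appreciably bias the ratio. Smooth sensitivity errors scale both metabolites together and cancel. Residual spiral aliasing would have to add 50% on the clamped side in all four pigs while leaving baseline and sham kidneys matched, which is implausible for faint, diffuse artifacts.

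Injured tubules, meanwhile, have impaired mitochondrial oxidation and rely more on glycolysis. A larger lactate pool and more cytosolic NADH favour label exchange through lactate dehydrogenase, so relative labelling can rise even if absolute lactate signal does not.

The best explanation is early ischaemia–reperfusion injury, with reduced pyruvate delivery and a real shift towards lactate labelling in the previously clamped kidney.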